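**Handout: borrowed deadlines**

When typical cases set the timetable, those that run behind it get recorded as unable to perform.

In certain mutant mice with few uterine glands and a weak progesterone response, the implantation signal LIF fails when given on the normal fourth day. Rescue seems impossible. However, the uterus becomes receptive about a day late, and a dose on day five lets embryos attach.

In mouse marrow cultures, a one-week harvest collects plenty of dendritic cells, a type of immune cell, from one class of progenitor but few from another. The second class reaches its peak only after two weeks, probably because it has several intermediate stages to pass through.

The biology differs, but in both a delay passes for a defect.

**Exercise**

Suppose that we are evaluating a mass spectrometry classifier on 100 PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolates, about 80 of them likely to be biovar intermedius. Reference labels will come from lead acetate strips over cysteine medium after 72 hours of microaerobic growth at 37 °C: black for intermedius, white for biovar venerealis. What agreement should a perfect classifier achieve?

**Solution**

The reference gives every isolate the same time to show an ability, so stragglers will be filed as lacking it. Slow H₂S producers correspond to the late uterus and the second progenitor class, and 72 hours to the day-four dose and the one-week harvest.

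Analogy gives the direction, but the size is particular to this test, which misses about a fifth of intermedius isolates at that time. Expect around 16 wrong labels and only about 84% agreement, with the classifier taking the blame.

A white strip at 72 hours therefore cannot establish biovar venerealis. Keep the cultures sealed, with an uninoculated control, and read again at five days. Most missed producers will then be positive, but a few won't. Before fixing the reference labels, test every remaining negative by L-cysteine transporter PCR, assigning 714 bp to intermedius and 310 bp to venerealis.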